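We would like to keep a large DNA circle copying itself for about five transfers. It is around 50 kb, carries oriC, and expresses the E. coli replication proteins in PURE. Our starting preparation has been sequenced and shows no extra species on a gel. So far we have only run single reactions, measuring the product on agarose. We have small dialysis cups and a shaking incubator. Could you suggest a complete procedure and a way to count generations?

What stands out is that you need only a short series and are starting with apparently clean DNA. Simple passaging lets smaller, faster circles accumulate on shared proteins, but they probably have to be created first by breakage and religation. Limiting their formation can be sufficient, so try crowding before building droplets.

1. Find expression shortages by supplementing purified proteins in groups and then individually. Primase and single-stranded DNA-binding protein are likely candidates. Raise their expression with translation-enhancing N-terminal tags or codon optimization, and verify this on the whole circle, as small reporters can conceal shortages.

2. Reduce aberrant products with inward-facing ter sites flanking oriC, plus Tus, RecG, RecJ and exonucleases I, III and V. These measures alone will not stop smaller circles.

3. Most importantly, put 8% (w/v) dextran 200,000 in both reaction and outer buffer, from the first round to the last. Do not count on it to rescue a series later.

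4. Dialyze 10 µl containing 50 pM template against 150 µl through a 6–8 kDa membrane. Shake for nine hours at 37°C. Carry a control without dextran through three rounds or more, since differences may emerge late.

5. Complete the intermediates by diluting an aliquot fivefold in replication buffer with supercoiling and repair enzymes and RNase A for 15 minutes at 37°C. Quantify full-length supercoiled DNA against a dilution series on 0.5% agarose. Some linear DNA and signal in the wells are normal.

6. Divide that output by the input, and dilute the unpurified reaction by this factor into fresh mix. Add up log2 of each factor to count generations.

7. Look for consistent amplification and late lanes that resemble early ones. Sequence the final DNA, because gels miss origin mutations and rare deletions.

The mechanism is still a hypothesis, and support extends only to short series at this dextran condition. Longer runs or larger circles need separate testing and may require compartments.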